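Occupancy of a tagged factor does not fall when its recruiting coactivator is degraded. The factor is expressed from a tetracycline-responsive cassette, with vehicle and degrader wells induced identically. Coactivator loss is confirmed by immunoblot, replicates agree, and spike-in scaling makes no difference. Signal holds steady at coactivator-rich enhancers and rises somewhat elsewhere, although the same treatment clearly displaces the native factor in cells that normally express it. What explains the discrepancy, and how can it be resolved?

Most likely, the degrader raises expression of the tagged factor, and the extra protein masks reduced recruitment. Identical induction does not ensure identical protein levels, and spike-ins cannot correct for this. Steady signal at coactivator-rich enhancers against a rise elsewhere suggests a relative loss at those enhancers.

Not every cassette responds this way, so immunoblot the nuclear tagged protein in both conditions and measure transgene RNA to distinguish increased transcription from stabilisation. If protein rises, lower doxycycline in the degrader arm to match levels and repeat the ChIP, or shorten degradation to one or two hours. Either way, confirm matched protein and coactivator loss in the cells used for ChIP. Dividing signal by abundance is no substitute, because binding can be saturable or cooperative.

If levels are equal, overexpression may be bypassing the need for recruitment, so induce nearer native levels. Should the discrepancy persist, suspect the tag or cell background, and tag the endogenous gene in cells that normally express it. Until then, give the native result more weight.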